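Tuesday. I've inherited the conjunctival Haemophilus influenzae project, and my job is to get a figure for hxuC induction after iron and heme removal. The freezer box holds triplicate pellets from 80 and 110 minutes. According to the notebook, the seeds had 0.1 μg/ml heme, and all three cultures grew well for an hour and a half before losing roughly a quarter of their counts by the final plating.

My first thought was to use the 80-minute pellets, since those cells were still multiplying. That doesn't hold up. Heme probably becomes scarce inside cells before the plates register it, and RNA yields can be erratic while growth looks fine. Losing a quarter sounds minor, but it happened in every flask, so I have to doubt the early pellets too.

I can't work out how bad they are from the curve, since there is no established relation between counts and Ct scatter. I need new seeds.

I'll set up 0.1, 0.5 and 2 μg/ml heme, expecting this strain may need the highest. After washing and depletion, I'll plate half-hourly to 150 minutes. At both 80 and 110, I'll check whether independent cultures agree in total RNA and target yield. I also want hxuC, hitA and tbp1 to climb severalfold against gyrA and drop on resupply, with ompP2 flat.

The figure will come from the leanest seed that holds its counts and passes those checks. The old box stays frozen meanwhile.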